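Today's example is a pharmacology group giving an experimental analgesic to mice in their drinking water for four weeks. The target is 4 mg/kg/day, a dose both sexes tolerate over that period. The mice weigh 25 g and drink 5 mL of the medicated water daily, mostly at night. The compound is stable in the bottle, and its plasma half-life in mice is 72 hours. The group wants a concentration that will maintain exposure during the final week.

A hasty answer would reject the bottle because mice drink little by day, and would impose needless injections. Daytime gaps arise when a drug clears quickly relative to the pause in drinking. Meloxicam, with a mouse half-life near 2.3 hours, retains only about 3% of its level after twelve hours without intake.

Our compound's half-life is 72 hours. Even if the mice drank nothing for twelve hours, the fraction remaining would be 0.5^(12 ÷ 72), or about 89%. By the final week, seven half-lives have passed, so accumulation is essentially complete. The daily total is therefore a good guide to exposure at any hour.

We can use the ordinary calculation. Concentration equals dose times body weight divided by daily intake, which gives 4 × 0.025 ÷ 5, or 0.02 mg/mL. Prepare that solution, weigh the bottles to confirm consumption, and adjust it if drinking or body weight changes. The group can go ahead with dosing in water.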